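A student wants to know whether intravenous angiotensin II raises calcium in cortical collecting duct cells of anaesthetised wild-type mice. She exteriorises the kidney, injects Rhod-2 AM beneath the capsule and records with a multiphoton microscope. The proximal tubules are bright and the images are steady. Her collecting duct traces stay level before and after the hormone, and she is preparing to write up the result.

**1. Do the level traces show that the ducts ignore angiotensin II?**

No. Subcapsular dye labels proximal tubules but barely labels collecting ducts, and unloaded cells give flat traces. Blocking export with sulfinpyrazone does not help, which suggests poor access. The evidence is qualitative, so she should compare her ducts with uninjected tissue.

**2. How should she load them?**

She should use micropuncture. She dilutes a DMSO stock to about 100–200 µM in saline as a starting dose, finds distal segments by their late filling with intravenous filterable green tracer, and infuses slowly through a sharp pipette into a tubule or the adjacent interstitium. About 30 minutes after loading several sites, she confirms that duct cytoplasm clearly outshines uninjected regions and that flow persists.

**3. Would a threefold peak after dosing then prove a response?**

No, because cells in flowing ducts can peak that high spontaneously. She needs equally long baseline and response windows, with changes in mean F/F₀ and peak frequency compared against vehicle across mice. Silent cells need a positive control, such as local ATP.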